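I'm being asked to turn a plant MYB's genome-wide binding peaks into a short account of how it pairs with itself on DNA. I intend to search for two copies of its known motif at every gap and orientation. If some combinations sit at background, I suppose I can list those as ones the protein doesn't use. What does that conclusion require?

It requires a search that could have found them. With AtMYB2 in vitro, outward-facing copies 0–1 bp apart have one half-site unlike the monomer's, so consensus pairs can miss the commonest dimer. I need to check my protein for this. I'll learn whole-site matrices from SELEX, leaving both halves free, and compare hits in real and shuffled peaks. For any altered half, I'll change its informative bases, expect severalfold fewer matches, and confirm binding by gel shift. Meanwhile, I'll count wide pairs normally and leave unenriched tight spacings unresolved.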